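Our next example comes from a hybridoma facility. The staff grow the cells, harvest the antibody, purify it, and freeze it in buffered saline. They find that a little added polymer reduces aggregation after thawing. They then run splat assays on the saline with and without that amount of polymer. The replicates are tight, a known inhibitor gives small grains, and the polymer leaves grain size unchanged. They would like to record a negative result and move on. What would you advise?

The word to notice is "purify." The hybridomas are gone before anything reaches the freezer, and the vial holds antibody, polymer, and saline.

Why do I check that? When you freeze a cell suspension, the cells may change how an additive behaves. A compound that does nothing to ice in buffer can inhibit recrystallization once they are there. We have only narrow evidence for that effect, but if this facility were banking its hybridomas, I would want polymer plus cells compared with buffer plus cells, alongside the existing pair, before dismissing the mechanism.

These vials have no cells in them, so that concern does not apply. Adding cells to the assay would tell you about a mixture the staff aren't trying to preserve.

So read the data in the usual way. Take the mean largest grain size with polymer and divide by the saline value. The ratio is close to one, and the positive control shows that the assay works. Tell them to record no detectable inhibition at the working concentration and go on to other explanations.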